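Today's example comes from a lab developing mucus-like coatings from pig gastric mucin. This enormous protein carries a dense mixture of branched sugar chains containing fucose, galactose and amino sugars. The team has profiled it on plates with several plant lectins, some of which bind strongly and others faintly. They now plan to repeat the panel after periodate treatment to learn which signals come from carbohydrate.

Should every carbohydrate signal disappear? Consider what the reagent needs, which is free hydroxyls on neighboring carbons. Terminal fucose has them. An inner galactose substituted at position 3 does not, so it survives and might become easier to reach.

You therefore need one prediction per lectin. A strong binder of terminal fucose should lose signal. A faint binder whose sugar is plentiful but buried could gain. Such gains can occur with macrophage galactose lectin on hemocyanins, but unmasking remains a hypothesis, and you must test whether mucin behaves similarly.

Run untreated mucin, a mock reaction and several periodate doses, since exposure and destruction may compete. Probe the coated wells with labeled lectins. Wherever binding climbs, reduce leftover aldehydes, compete with the appropriate sugar, and try that lectin on an oxidized glycoprotein it normally ignores. A parallel PNGase F digest addresses only susceptible N-glycans, leaving mucin's abundant O-glycans in place.

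Neither preparation is sugar-free, so a surviving signal cannot prove that a lectin recognizes the polypeptide.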